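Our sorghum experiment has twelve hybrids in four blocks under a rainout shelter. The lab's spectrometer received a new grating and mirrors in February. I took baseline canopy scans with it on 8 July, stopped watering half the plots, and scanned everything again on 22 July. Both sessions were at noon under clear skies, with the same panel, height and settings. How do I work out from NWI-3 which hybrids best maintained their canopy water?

An ordinary analysis of change will do. Replacing optics matters when a dataset straddles the replacement, since white referencing may leave a shift at 970 nm that takes paired measurements to remove. Your February refit preceded both July sessions, so all your readings share one configuration and need no conversion.

Begin by discarding faulty scans. Compute (R970 − R880)/(R970 + R880), and take one mean per plot per date. Subtract the 8 July value from the 22 July value, so that a positive change indicates lost canopy water.

Model those changes using block, hybrid, watering treatment and the hybrid-by-treatment interaction. If water was assigned to whole strips, include the strip error term.

For each hybrid, estimate the change in unwatered plots minus the change in watered plots, with a confidence interval. This accounts for normal growth over the fortnight. The smallest contrasts identify the hybrids that best maintained canopy water relative to their controls. Use the interaction test and multiplicity-adjusted comparisons to decide which hybrids can really be distinguished.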